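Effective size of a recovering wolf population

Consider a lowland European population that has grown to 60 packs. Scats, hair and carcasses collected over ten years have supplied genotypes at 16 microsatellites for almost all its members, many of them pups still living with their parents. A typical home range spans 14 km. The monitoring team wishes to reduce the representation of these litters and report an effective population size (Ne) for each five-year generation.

The critical choice is the distance within which relatives are removed. Because sibship-based Ne varies inversely with sibling frequency, wider removal appears certain to raise it. Under near-complete sampling, however, extending the distance to around 25 km can reduce it by a third or more. Loss of neighbouring breeders and smaller samples are possible causes, but the evidence is thin.

Set a first-degree relatedness threshold by simulating known relationships from the observed allele frequencies. Remove one member of each qualifying pair only within 14 km, then run COLONY's full-likelihood method with the appropriate mating system. Keep the sample of the same order as Ne. Repeat with shorter and longer distances, reporting all estimates and sample sizes. Equally sized random subsamples help reveal a sample-size effect.

Prefer the distance that follows demographic Ne through both generations. Without lifetime breeding records, pack number is a rough stand-in, here about 60 for the latest period. Take counts from each period's final years, since these dominate a growing population's sample.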